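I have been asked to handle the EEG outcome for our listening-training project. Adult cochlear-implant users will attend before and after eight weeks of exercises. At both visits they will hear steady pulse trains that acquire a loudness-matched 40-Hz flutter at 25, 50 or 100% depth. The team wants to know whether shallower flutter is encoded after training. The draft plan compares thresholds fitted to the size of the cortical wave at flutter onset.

A before-and-after difference needs two usable numbers, and I doubt this plan will supply either. The onset wave is usually missing at partial depths even in people who encode them. Subtracting two inflated or undefined thresholds would tell us little about training.

I will score sustained phase-locking during the flutter instead. That means extracting about 200 two-second segments per depth, dropping the 5% with the largest peak-to-peak amplitudes, and testing their complex 40-Hz Fourier coefficients with Hotelling's T².

What could fool me? The implant itself produces 40 Hz. I need sampling fast enough to separate pulse artifacts, interpolation across them before filtering, and the mastoid opposite the device referenced to Cz. Each visit also needs full-depth runs at 34, 37, 40 and 43 Hz. A neural delay of 30–50 ms makes phase lag climb roughly 11–18 degrees per hertz, whereas artifact leaves it flat and makes that visit unmeasurable.

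Then I can compare the shallowest significant depths. They are only upper bounds, unvalidated as perceptual or training outcomes, so I will request a repeat baseline and behavioral thresholds too.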